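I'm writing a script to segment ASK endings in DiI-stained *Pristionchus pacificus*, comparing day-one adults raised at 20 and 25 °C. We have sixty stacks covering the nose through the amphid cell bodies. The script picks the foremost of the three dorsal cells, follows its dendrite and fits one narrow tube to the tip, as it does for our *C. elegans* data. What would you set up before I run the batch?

Change the starting cell first, because your script is probably following ADF. The two species stain different sets of homologs that happen to form similar rows. Your *C. elegans* trio is ASK, ADL, ASI, but this one is most likely ADF, ASK, ADL.

1. In your clearest stacks, identify ADL manually. Its axon runs into the side of the nerve ring without using the amphid commissure, then divides dorsally and ventrally. Expect it to belong to the hindmost cell.
2. Stain some fresh adults with DiO as well. Within the trio, only ADL should take it up.
3. Seed ASK one cell ahead of ADL, and retain the single-tube model there.
4. If you also measure the foremost cell, allow an irregular bulb with two forward-pointing cilia. Start searching about 14 µm behind the nose and adjust on pilot images.

A good single-tube fit cannot confirm ASK, because ADF's cilia could lie too close to resolve. The names are still provisional, so check your new seed against a *Ppa-odr-3* reporter.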